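When does a change in signal misrepresent the process being measured? Consider importazole, an inhibitor of nuclear import. In transiently transfected cells it can reduce the total amount of a tagged protein, possibly because plasmid expression itself requires import. The fading nuclear signal then overstates the transport defect.

The error can also run upward. Destroying the gene-activating cofactors CBP and p300 can boost output from an inducible introduced gene. With more of its protein available, chromosome binding may look intact even if each molecule binds less well.

Both assays trust cells to supply the detected material equally under unequal conditions.

**Worked case**

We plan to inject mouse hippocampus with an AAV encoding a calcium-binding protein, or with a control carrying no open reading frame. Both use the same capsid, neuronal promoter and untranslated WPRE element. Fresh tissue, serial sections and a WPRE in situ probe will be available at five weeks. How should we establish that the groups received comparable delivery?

The readily available signal is again a cellular product whose supply may differ between groups. Vector RNA corresponds to the tagged protein, and removal of the reading frame to the drug. Untranslatable RNA is probably confined to the nucleus or degraded faster, so staining density could falsely suggest an underdosed control.

The direction is known from limited evidence in rat substantia nigra. There, null signal is weaker and punctate while coding signal fills cells, even with a higher null dose and a toxic coding vector. In hippocampus this remains a suspicion, testable by comparing pilot staining with tissue vector DNA.

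Match doses by droplet digital PCR, and use uninjected sections to set a threshold that retains single puncta. Outline the territory containing labeled cells, and divide its area inside the target by total target area. Avoid positive-pixel area, which rewards cell filling. Assess comparability from this coverage and from vector DNA, both of which should agree between equally dosed groups if delivery matches.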